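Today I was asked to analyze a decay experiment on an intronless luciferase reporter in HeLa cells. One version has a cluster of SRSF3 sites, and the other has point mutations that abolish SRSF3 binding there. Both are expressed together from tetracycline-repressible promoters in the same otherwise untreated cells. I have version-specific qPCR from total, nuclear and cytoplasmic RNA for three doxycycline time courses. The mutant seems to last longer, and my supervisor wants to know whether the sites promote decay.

Does anything differ between these RNAs besides the sites? With SRSF3 siRNA in HeLa, I would worry that the exosome adaptor NEXT had fallen too, and I would blot for RBM7, ZCCHC8 and MTR4. Here nothing was depleted, and the two reporters share the same cells and the same decay machinery. That blot could not explain a difference between them, so I can go straight to the ordinary analysis.

I will normalize each reporter to a stable reference RNA and then to its own level at time zero. For each time course, I will fit the natural log of the fraction remaining against time, check that the line is reasonably straight, and take k as the negative slope. The half-life is ln(2)/k. I will compare the two versions as pairs within each replicate.

SRSF3 also supports export, so I will use the fractions to see whether the mutant has changed location. If it consistently decays more slowly with a similar distribution, I will report that these sites promote the reporter's decay.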